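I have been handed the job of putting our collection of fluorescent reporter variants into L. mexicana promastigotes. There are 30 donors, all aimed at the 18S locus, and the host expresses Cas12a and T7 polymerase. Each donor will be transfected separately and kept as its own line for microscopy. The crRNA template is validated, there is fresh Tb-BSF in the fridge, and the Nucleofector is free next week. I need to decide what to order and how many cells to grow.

Would efficiency limit me? It would if I needed millions of independent integrants in a pooled library. Then I would pair Cas12a cutting with the Lonza Basic Parasite kit at 10⁸ cells per cuvette, because Tb-BSF is about twentyfold less efficient. But each donor gets its own transfection here, and each line needs only a few correct integrants. Five million cells in Tb-BSF should provide a few thousand. I will grow 1.5×10⁸ cells plus enough for a no-DNA control, use our usual buffer, and select and verify the lines normally.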